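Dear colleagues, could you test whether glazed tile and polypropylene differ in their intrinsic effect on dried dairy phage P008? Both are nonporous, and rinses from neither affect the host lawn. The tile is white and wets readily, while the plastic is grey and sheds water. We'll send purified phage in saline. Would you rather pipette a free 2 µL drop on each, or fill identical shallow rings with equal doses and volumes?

Leachates upsetting the plaque assay would be the common concern, but your rinses leave the lawn unharmed. The contrast in wetting matters more. Material left to find its own boundary ends up concentrated on one surface and dispersed on another, so equal deliveries give unequal starting conditions.

On glass, concentrated virus deposits outlast dispersed ones. We suspect the same on your materials, although that is an extrapolation. Free drops could then make polypropylene seem to preserve phage simply because they bead.

We'd use the rings, since a fair comparison needs equal infectious units per area actually wetted. We will check that liquid covers each enclosed area without leaking or pulling inward, and start several logs above detection. If it retracts, we'll use free drops with concentrations proportional to their measured footprints. A tenfold lower density on both materials should show whether crowding matters here, and whether tile and plastic still differ once it is matched.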